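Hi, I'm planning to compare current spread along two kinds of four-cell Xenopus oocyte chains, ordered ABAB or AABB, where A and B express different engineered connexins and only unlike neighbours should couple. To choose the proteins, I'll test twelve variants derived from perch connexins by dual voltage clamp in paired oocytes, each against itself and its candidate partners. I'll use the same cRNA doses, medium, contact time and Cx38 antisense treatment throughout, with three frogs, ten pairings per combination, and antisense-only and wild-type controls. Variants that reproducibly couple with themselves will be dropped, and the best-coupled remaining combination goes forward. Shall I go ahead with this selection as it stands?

Your chains contain three kinds of contact, A with A, B with B and A with B, so the selection needs to establish that the first two stay uncoupled while the third conducts. Testing every variant against itself and its partners measures all three, in the same cell type and under the same conditions. Each oocyte expresses only one engineered connexin, so assembling chains introduces no new subunit mixtures.

A variant could appear unable to couple with itself simply because it is poorly expressed or never reaches the surface. However, it must also couple well with its partner at the same cRNA dose, which shows that it makes functional hemichannels. Conversely, apparent partner coupling could come from docking with endogenous Cx38, but antisense suppresses that, and your controls indicate the remaining background. Strong coupling through residual Cx38 would also tend to appear in that variant's self-pairs and eliminate it.

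Weak self-coupling might be missed in a poor batch of oocytes, although three frogs, ten pairings and wild-type controls make it unlikely that you would overlook a conductance large enough to rival your best combination. Keeping contact time constant also prevents slowly forming junctions from appearing only in the chains.

The inner oocytes of ABAB must share their connexin between two junctions, and heterotypic channels can rectify or gate asymmetrically. These effects could change how much current reaches the far end, but they are unlikely to erase the contrast: ABAB has three conducting junctions, whereas AABB has only the central one. It is possible that no combination will pass, but the screen would show you that directly.

I see little risk of this selection handing you a misleading pair, so yes, go ahead as it stands.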